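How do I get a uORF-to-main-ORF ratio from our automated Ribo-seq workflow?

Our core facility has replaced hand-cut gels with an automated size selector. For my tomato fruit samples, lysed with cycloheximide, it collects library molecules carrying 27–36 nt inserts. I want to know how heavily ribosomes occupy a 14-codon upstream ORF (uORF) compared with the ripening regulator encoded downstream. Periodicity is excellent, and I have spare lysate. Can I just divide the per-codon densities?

**Best answer:** Reprogram the instrument first, because it excludes the same footprints as a narrow gel slice. Ribosomes with a vacant A-site protect only about 21–25 nt, and they turn up despite cycloheximide. Their footprints can be enriched near start codons and, on one lab's evidence, at stops and in 5′ leaders. That covers your whole uORF but little of the main ORF, so your ratio is probably low. Good periodicity won't expose this.

Remake the libraries with inserts of about 20–38 nt, widening any earlier size selection too. Plot read ends around stop codons by length: the short class should share the long class's 5′ end and finish about 8–12 nt earlier. Confirm that it is periodic, then divide the per-codon densities using both classes together. Equivalently:

corrected ratio = long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF).

The change may be slight. Short reads are usually a minority, findings vary among labs, and the uORF bias hasn't been tested directly, so compare both ratios in your fruit.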